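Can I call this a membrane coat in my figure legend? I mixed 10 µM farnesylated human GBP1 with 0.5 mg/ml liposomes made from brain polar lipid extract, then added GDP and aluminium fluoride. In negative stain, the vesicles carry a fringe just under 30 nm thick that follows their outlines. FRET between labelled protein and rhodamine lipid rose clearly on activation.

Yes, you can. The worry would arise with Folch fraction I, where activated GBP1 mostly forms free discs and stacks beside bare vesicles. Extra negative charge from phosphatidylserine or PI(4,5)P2 does not fix that, although 25% cholesterol does. You used brain polar lipid extract, which supports stable coats. Your fringe also matches the expected thickness of about 28 nm, and your FRET agrees, so write the legend as planned. Labs report mixed results on this lipid preference, so check that imaging and FRET still agree when you open a new lot.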